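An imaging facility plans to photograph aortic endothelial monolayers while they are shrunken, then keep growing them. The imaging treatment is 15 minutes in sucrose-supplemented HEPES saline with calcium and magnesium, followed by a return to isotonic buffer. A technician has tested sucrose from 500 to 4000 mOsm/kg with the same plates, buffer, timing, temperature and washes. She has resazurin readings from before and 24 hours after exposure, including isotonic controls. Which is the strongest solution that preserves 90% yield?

Read the limit directly from a curve fitted to the sucrose data. A matched NaCl series is needed when such a curve must stand for shrinkage tolerance in other solutions, as in cryoprotectant design. Sucrose can hurt attached endothelium more than salt at equal nominal osmolality, although the evidence across labs is mixed and anyone transferring a limit should compare both in their own cells. Here, the treatment tested is the treatment to be used. Any injury peculiar to sucrose is already counted, and a salt curve could not change the choice.

The calculation follows from how the signal arises.

1. After background subtraction, fluorescence is roughly proportional to the number of metabolically active cells. The ratio R = final signal/initial signal therefore cancels differences in seeding.

2. Growth and ordinary washing losses also affect R. Identically washed isotonic wells share these effects, so yield is Y = R/R(control).

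3. The dose is the osmolality above isotonic, ΔM. Sucrose at molality m supplies about 1000m(1 + 0.095m) mOsm/kg. Confirm the solutions with an osmometer and keep their recipes.

4. Cells vary in tolerance, so yield declines smoothly from one toward a floor. Describe this empirically by fitting Y = A + (1 − A)/(1 + (ΔM/B)^C), where A is the floor, B is the midpoint dose and C sets the steepness.

5. Rearranging gives (ΔM/B)^C = (1 − Y)/(Y − A). At the required yield, ΔM = B[0.1/(0.9 − A)]^(1/C), provided the data actually cross 0.9. Add the isotonic osmolality to obtain the total.

6. Choose a slightly weaker solution to allow for scatter between wells, and prepare it in the same way. Confirm yield and attachment after a complete imaging session.

Record the answer as the limit for this 15-minute sucrose treatment, and go ahead with the imaging.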